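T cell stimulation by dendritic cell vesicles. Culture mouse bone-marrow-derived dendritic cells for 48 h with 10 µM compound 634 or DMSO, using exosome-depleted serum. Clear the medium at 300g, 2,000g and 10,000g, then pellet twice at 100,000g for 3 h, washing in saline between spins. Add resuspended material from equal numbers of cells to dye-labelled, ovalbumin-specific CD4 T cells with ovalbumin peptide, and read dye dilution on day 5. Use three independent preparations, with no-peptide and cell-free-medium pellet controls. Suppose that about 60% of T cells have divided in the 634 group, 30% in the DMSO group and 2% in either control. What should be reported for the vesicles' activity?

Let's follow the material from the dish. The clearing spins remove cells, debris and many large vesicles, and the two fast spins recover only part of the small vesicles, along with some aggregates. We then dose by the number of producing cells. Our readout therefore combines how much was released, how much was recovered and how active it is. A calibrated particle dose could shrink the whole difference if 634 mainly increases release, but the gain per producing cell would still be real.

Could the compound travel with the pellet? If each spin leaves roughly 1% of the liquid behind, 10 µM becomes about 1 nM before further dilution in the assay. Soluble cytokines are washed away similarly. Membrane-bound drug could persist better, and a cell-free pellet would not capture that, but enough would have to survive a long wash to act on the T cells. That seems unlikely without unusually strong retention. The 2% controls also show that medium-derived material is insufficient and that the response needs peptide.

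Finally, we follow the T cells. Each responder leaves several descendants, while some nonresponders die, so the divided fraction on day 5 is not the fraction that originally responded. As a rough illustration, with three divisions per responder and no death, 60% and 30% correspond to about 16% and 5% of the starting cells. The ordering holds, but the ratio is not a linear measure of potency.

We should report that washed 100,000g vesicle preparations from 634-treated cells support more peptide-dependent CD4 T cell proliferation than those from equal numbers of DMSO-treated cells: about 60% versus 30% divided on day 5, against 2% in controls, across three preparations. We should state that this is activity per producing-cell equivalent. Claiming that each vesicle is more active, or assigning a fold change in potency, would need particle counts and a dose titration.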